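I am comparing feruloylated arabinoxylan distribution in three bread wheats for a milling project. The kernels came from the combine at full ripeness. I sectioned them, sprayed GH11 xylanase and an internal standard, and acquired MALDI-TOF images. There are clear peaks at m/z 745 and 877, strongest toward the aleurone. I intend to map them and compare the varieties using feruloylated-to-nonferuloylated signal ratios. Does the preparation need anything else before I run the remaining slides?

Your preparation is suitable, so go ahead with xylanase alone.

Those two masses become misleading in young, developing grain. There the arabinoxylan is heavily acetylated and ferulate signal is weak, so the M+2 isotopes of acetylated oligomers at 743 and 875 can account for much of what appears at 745 and 877. Such sections need acetylxylan esterase in the digest, and ripe sections being compared with them preferably get it too.

All your kernels were harvested fully ripe. At that stage acetylation is much lower and the feruloylated fragments are detectable with the ordinary digest. You also have no immature samples whose treatment you need to match.

Keep the enzyme application, incubation, internal standard and matrix the same for all three wheats. Plot 745 and 877, then calculate your ratios over equivalent anatomical regions in several kernels of each variety. Describe the values as relative indices, since feruloylated and nonferuloylated oligomers do not ionize equally well.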